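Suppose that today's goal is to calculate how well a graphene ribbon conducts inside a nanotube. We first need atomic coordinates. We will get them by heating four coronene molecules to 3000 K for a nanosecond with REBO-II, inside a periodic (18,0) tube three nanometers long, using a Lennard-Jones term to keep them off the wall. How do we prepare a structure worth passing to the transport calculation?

Move one number, the attractive C–H exponent, from 1.4344 to 1.54 inverse angstroms. Leave it alone and bound hydrogen stops the molecules from fusing completely. Push it a shade too far and you can get a lump or a cage, so you would be calculating the conductance of the wrong object. Cages have hexagons too, which is why you count rings and also average the guest atoms' distances from their best-fit plane. Do hydrogen-rich scraps survive? Go up by 0.01. Does the carbon clump or curl? Come down by 0.01. Pass on only flat, hexagon-rich ribbons.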